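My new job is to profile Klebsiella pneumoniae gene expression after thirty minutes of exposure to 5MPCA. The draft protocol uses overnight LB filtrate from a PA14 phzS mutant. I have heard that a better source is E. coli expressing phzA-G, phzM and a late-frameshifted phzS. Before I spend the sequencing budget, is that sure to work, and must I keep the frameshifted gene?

Does that E. coli make 5MPCA? Yes. Its filtrate also kills at least one K. pneumoniae strain. And the worry about the draft is real, because a P. aeruginosa strain is known whose phzS mutants give next to no 5MPCA in overnight LB. I could spend the whole budget sequencing responses to other secreted products.

What I can't promise is my own batch or my isolate's sensitivity. Outcomes vary among labs, so both filtrates go for LC-MS at m/z 239.0815 first. As for the frameshifted gene, a partly intact PhzS might be needed, but that is only a guess. I'll keep the T998 allele because it is the version known to work.

I'll grow the producer overnight in LB at 30 °C without selection, so that no antibiotic confounds the RNA data. That reportedly costs some yield, though the filtrate still inhibits. I'll pilot aerated exposures from half strength upward and make sure my isolate grows in empty-vector filtrate. Once the ion is confirmed, I'll sequence producer-treated cells against empty-vector-treated cells.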